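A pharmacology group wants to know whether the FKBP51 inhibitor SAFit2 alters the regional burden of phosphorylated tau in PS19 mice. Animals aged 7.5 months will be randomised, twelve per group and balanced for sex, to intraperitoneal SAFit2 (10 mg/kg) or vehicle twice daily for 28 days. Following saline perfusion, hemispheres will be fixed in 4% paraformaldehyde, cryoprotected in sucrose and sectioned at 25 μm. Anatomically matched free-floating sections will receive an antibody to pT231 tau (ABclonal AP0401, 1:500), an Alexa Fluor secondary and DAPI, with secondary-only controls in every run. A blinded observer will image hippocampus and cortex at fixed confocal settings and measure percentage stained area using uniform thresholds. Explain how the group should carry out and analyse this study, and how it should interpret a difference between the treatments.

My first question is whether the stain represents tau, since secondary-only sections cannot reveal off-target binding by the primary antibody. To create a treatment difference, though, that binding would have to occupy substantial area and change with SAFit2. PS19 mice at about 8.5 months overexpress mutant human tau and should have abundant neuronal phospho-tau, so I expect genuine signal to dominate. Neuronal morphology and a non-transgenic section would provide a simple check.

I also wonder about atrophy changing the denominator. It would have to differ appreciably between randomised groups within four weeks, which seems unlikely, and regional area and DAPI counts would show it.

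I would run the study as planned, with equal fixation times, both treatments in every staining batch, and unsaturated images at matched depths. I would average several sections into one value per region per mouse, then fit treatment, region, their interaction and sex, with mouse as a random effect, reporting confidence intervals and correcting the regional comparisons. I would read a lower or higher stained area as SAFit2 decreasing or increasing regional pT231 tau burden. Attributing that specifically to phosphorylation, aggregation or FKBP51 would need total tau, insoluble tau or target-engagement measurements.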